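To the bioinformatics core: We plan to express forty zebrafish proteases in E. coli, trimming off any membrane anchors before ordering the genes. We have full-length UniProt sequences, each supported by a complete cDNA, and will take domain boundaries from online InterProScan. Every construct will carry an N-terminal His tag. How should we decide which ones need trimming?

Reply: Truncated gene models are the usual worry when looking for anchors, but your complete cDNAs dispose of that. I am more interested in the fact that you will be sending a server inputs it already knows. A server can answer those from storage, and any analysis left out of storage then looks like one that found nothing.

If you read anchors off your domain reports, all forty proteins would be open to this error. An anchored protease could pass as soluble, and you would pay for a construct that still has its hydrophobic tail.

Around 2013, online InterProScan could silently omit transmembrane predictions for exact UniProt matches, while a single changed residue restored them. Licensing was the reported reason, probably because stored matches excluded TMHMM. Your version may differ, but a blank alone cannot establish solubility.

Keep InterProScan for the boundaries, and run TMHMM and SignalP directly on all forty original sequences. An N-terminal helix may be a signal peptide, whereas a C-terminal helix beyond the catalytic domain is a likely anchor to trim. Leave a tail in place only once the direct run has found no anchor there.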